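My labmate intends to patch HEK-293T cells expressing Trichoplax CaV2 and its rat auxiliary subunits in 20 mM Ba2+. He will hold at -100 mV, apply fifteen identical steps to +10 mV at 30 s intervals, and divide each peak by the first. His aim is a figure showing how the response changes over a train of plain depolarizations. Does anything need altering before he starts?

His design suits his aim. In HEK-293T cells, this channel's Ba2+ peaks decrease with repeated pulses, whereas its Ca2+ peaks stay constant. That is a problem for current-voltage curves, where pulse order gets confused with voltage. Those call for 50 ms at -200 mV before each step, which gives a steady current below the initial plain-step size.

Here, though, the change between pulses is the measurement, and that prepulse would erase it. He should keep the plain steps and graph normalized peak against pulse number.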